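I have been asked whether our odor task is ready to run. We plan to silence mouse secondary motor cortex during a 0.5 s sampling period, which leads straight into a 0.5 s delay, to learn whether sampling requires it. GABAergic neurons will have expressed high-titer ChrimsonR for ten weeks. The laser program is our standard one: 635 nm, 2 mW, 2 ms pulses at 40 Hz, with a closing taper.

Weak expression is what everyone asks about, but ten weeks at high titer should be ample.

What bothers me is that we use the end of a stimulus as the end of its effect. Networks can stay quiet long after their channels and synapses should have reset. Whenever that happens, the treated interval takes the blame for whatever fails in the next.

For us, the next interval is the delay. If this cortex only holds the choice in memory, we could still get errors and announce a role in sampling. The taper is aimed at rebound, so I can't count on it here.

So we aren't ready. Fast trains can leave this region inhibited after the light ends, though nobody knows why, and 10 Hz with our present pulses can silence it fully. That figure rests on little evidence, so I'll record from awake mice at ten weeks, trying 5, 10, 20 and 40 Hz about 20 times each. I'll take the slowest train that gives nearly complete suppression and confirm that firing returns early in the delay. If we add the superior colliculus, it gets its own calibration, starting at 20 Hz.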